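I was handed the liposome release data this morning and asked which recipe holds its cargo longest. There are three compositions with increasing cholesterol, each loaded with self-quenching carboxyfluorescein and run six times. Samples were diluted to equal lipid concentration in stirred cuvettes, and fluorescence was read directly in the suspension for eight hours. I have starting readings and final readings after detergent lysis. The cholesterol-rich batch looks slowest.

Could the apparatus be causing that slowness? In Franz cells, vesicles can associate with the separating membrane and mimic sustained release, so there I would compare rate, lag and retention across membranes for every recipe. Here the dye is measured where it escapes, with no synthetic membrane to cross. That concern does not apply.

I will calculate percent release as usual, 100(F − F0)/(Ft − F0), using the current reading F, starting reading F0 and lysed reading Ft. Then I will compare replicate curves and report the slowest recipe with its uncertainty.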